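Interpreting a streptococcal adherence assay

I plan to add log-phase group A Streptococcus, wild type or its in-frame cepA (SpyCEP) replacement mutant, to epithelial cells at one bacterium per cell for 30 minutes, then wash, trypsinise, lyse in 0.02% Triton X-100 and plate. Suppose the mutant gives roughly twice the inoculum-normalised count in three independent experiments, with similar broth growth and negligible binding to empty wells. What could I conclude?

Let's follow one bacterium. It leaves log-phase broth carrying its capsule, M protein and, if it is wild type, wall-anchored SpyCEP. It is diluted into medium, drifts towards the monolayer and has 30 minutes to stick. It starts adjusting to the medium, but its surface is still largely the one it arrived with. Could growth give us the twofold difference? There is time for roughly one division at most, so the mutant would have to double while the wild type stood still. Similar broth growth makes that unlikely.

Next come the washes, which it survives by holding on to a cell, since the empty wells tell us that plastic contributes little. A few neighbours may have been internalised, but this early most should still be outside. Trypsin then clips its surface proteins, which no longer matters because the washes have already selected the binders. Triton at 0.02% is mild for a thick-walled streptococcus. To mislead us, it would have to halve wild-type recovery relative to the mutant, and possessing SpyCEP gives no obvious reason for that.

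Finally, our bacterium lands on agar as part of a chain, which makes one colony. Normalising each strain to its own inoculum largely cancels a stable difference in chain length. Mutant chains would need to be markedly different in size, or break into twice as many pieces during recovery, to explain the result. Nothing here suggests that, and a quick look under the microscope would check it.

We can therefore conclude that the mutant adheres about twice as well under these conditions, measured as viable cell-associated bacteria. SpyCEP is not needed for early attachment to these cells and appears to hinder it. Complementation would tie the effect firmly to cepA, and a catalytically inactive version would tell us whether proteolysis is involved.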